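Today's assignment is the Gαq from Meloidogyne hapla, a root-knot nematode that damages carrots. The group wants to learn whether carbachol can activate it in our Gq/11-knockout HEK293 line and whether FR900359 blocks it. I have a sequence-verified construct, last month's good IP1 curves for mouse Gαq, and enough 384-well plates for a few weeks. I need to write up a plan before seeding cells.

Those mouse curves tell me only that the assay works. The worm protein could give no signal, even after I add the folding chaperone RIC-8A or raise M3 levels. Both may be needed at once, so my first experiment must contain the pair.

For 2.8 million cells in a 10 cm dish, I will mix 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine. The dual requirement rests on one protein, and experience elsewhere is mixed. To check mine, I will also run Gαq alone and with each helper, all with Gαq-free partners, plus mouse Gαq.

At 48 hours, I will stimulate 50,000 cells per well in LiCl buffer for 40 minutes at 37 °C, titrating carbachol to 100 µM. After subtracting unstimulated IP1, I need a dose-dependent rise above the partner control in three independent transfections. That curve will set my agonist dose for FR900359, and calcium measurements will check any inhibition. If everything is flat, I will examine expression and localization.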